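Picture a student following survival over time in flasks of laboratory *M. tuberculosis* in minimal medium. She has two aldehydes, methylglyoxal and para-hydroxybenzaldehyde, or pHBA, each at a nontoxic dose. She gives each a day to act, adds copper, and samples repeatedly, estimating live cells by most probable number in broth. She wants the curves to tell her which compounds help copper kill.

You might predict steeper curves for both, since both seem to impair copper binding by the protein MymT. For methylglyoxal, expect extra survivors instead. It sensitizes when it arrives alongside copper and protects when it arrives beforehand. Should she then add everything together? That would lose pHBA, which sensitizes with a day's lead and appears protective without it. Sampling more often cannot rescue either design, because the order of addition sets the direction.

She should run both orders for each compound, across several copper doses. Each order needs untreated, aldehyde-only and copper-only flasks of matching age, and dilutions wide enough to capture protection as well as killing.

At every sampling time, she takes log10(combination / aldehyde only) and subtracts log10(copper only / untreated). Below zero is sensitization, and above zero is protection. She repeats the experiment independently and labels every curve with its schedule.

Does early methylglyoxal induce defenses? Perhaps, but that is unproven. Even the size of the protection is unsettled, so she must measure it herself.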